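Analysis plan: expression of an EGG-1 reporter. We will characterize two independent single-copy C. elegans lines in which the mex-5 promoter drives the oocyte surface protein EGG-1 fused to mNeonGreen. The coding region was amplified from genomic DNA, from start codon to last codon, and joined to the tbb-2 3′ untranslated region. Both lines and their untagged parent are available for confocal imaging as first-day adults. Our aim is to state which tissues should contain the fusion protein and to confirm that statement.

The usual approach would start with the promoter's germline pattern, narrow it by any translational control, and attribute gut fluorescence to granules. This can miss tissues because it ignores the introns. Single-copy germline constructs encoding oocyte proteins can also be expressed in the intestine, possibly through intronic GATA-factor sites. The mechanism, frequency and relative strength of this expression are not established, so we will measure it directly.

Prediction. We will inventory all retained native sequence and search both strands of each intron for sites of tissue-defining factors, particularly intestinal GATA factors. We will report the count beside the chance expectation, 2Lp, where L is total intron length and p is the probability of a match at one position given the base composition. Hits will nominate tissues without proving activity. If GATA sites are present, we will predict germline signal, including oocytes, and probable intestinal signal.

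Primary analysis. We will image entire animals at a normal exposure and at one long enough to show dim tissues. Untagged adults of the same age will be imaged with identical settings. For each transgenic animal, corrected gut signal will equal its intestinal intensity minus the untagged mean. We will regard it as probably real if it stands out from the variation among controls, is specific to the mNeonGreen channel, and appears in both lines.

Follow-up. If it does, we will test for intestinal transgene RNA to distinguish local production from uptake. We will then insert a version with mutated sites or synthetic introns at the same locus. Should the signal remain, we will examine the promoter, untranslated regions and insertion site.

Interpretation. For work requiring germline restriction, we will build and verify a cDNA version with synthetic introns. Any site-of-action claim will require rescue without the extra expression. We will infer nothing about native intestinal EGG-1 without examining the endogenous product.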